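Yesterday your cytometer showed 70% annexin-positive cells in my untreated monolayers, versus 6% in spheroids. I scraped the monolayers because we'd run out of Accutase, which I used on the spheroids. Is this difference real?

Probably not. Scraping tears cell membranes, letting annexin reach phosphatidylserine on the inside, and it can easily make most of a healthy monolayer stain positive. Because the harvest method differed along with the culture format, you can't interpret this comparison or correct it afterward.

For a quick check, reopen yesterday's files and plot annexin against your viability dye, if you included one. Mostly double-positive cells with extra debris would fit mechanical damage, although annexin-only cells wouldn't rule it out. If the monolayers looked well attached with few floaters beforehand, 70% apoptosis is very unlikely. The less likely explanations are overgrown or starved cultures, which should have been visible under the microscope, and a misplaced gate, which unstained and single-stained controls for each format will reveal.

To settle it, harvest matched wells at 70 to 80% confluence, one by scraping and one with Accutase for 5 to 10 minutes, alongside Accutase-treated spheroids. If Accutase hasn't arrived, use TrypLE or brief trypsin for both formats and quench promptly. Keep the culture medium and pool its floating cells with each sample, pipette gently and spin at 300 g for five minutes. Wash out any EDTA, because annexin binding needs calcium. Stain about 100,000 cells in 100 µl of binding buffer for 15 minutes in the dark, add propidium iodide and run within an hour. Include a positive control, such as 1 µM staurosporine for four to six hours.

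Healthy monolayers usually come out below about 10%. If yours remain high after gentle harvesting, test for mycoplasma and thaw a fresh vial. Treat the spheroids' 6% with some caution too, since dead core cells can be lost during washing and straining. If the comparison matters to your project, confirm it with cleaved caspase-3 staining of monolayers fixed in place and sectioned spheroids, which avoids dissociation entirely.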